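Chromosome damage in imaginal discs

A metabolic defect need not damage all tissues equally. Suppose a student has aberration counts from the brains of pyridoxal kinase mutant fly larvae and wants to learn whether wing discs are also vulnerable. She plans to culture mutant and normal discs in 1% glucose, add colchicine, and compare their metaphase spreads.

Equal colchicine exposure does not guarantee equal arrest. In mutant brains given this much glucose, some 40% of dividing cells retain spindles. Supplying 1.7 mM tyrosine throughout culture roughly halves that proportion and, on limited evidence, leaves breakage unchanged. Pyridoxal phosphate is unsuitable because it improves arrest while suppressing the damage under study. Whether discs behave like brains is unknown, so the student should first immunostain colchicine-treated discs for tubulin. If spindles survive, she should compare cultures with and without tyrosine, adopting it for all groups only if spindles decline and breakage holds steady.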